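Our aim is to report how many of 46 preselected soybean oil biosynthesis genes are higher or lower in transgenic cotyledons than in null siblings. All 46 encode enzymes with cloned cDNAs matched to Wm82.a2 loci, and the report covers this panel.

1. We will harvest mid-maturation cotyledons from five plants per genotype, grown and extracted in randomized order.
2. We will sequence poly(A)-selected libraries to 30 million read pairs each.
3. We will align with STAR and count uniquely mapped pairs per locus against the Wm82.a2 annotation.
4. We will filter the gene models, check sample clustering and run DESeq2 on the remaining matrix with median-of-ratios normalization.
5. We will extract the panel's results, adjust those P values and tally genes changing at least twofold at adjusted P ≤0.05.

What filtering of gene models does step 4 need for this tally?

The tally concerns 46 loci chosen in advance, so I only need to ask how filtering could change their results. It could remove a panel member directly, or it could alter the size factors and dispersion trend that DESeq2 estimates from the whole matrix.

The soybean annotation includes doubtful models, such as possible pseudogenes and transposon fragments, which could inflate a genome-wide count of changed genes. They cannot enter this count, because every panel member is an enzyme gene backed by a cloned cDNA. Nor do they add to the multiple testing burden, since step 5 adjusts the P values after extracting the panel.

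Could they distort the normalization? I think that is very unlikely. Median-of-ratios normalization already leaves out genes with a zero in any sample, and takes a median across the many thousands remaining. A minority of questionable models should barely move it. The dispersion trend also draws on thousands of genes, and five plants per genotype give each locus useful information of its own. Cutting the matrix down to the panel before fitting would be risky, because a coordinated shift in oil synthesis could be normalized away, but the outline extracts the panel afterward.

Soybean's duplicated genes make me pause over unique mapping, since close homeologs can lose ambiguous reads. With paired reads and sibling backgrounds, I expect that loss to be similar in both genotypes and mainly to cost some power. Removing rows after counting would not recover those reads anyway. A strict expression cutoff could do actual harm, however, by discarding a panel gene that is nearly silent in one genotype and active in the other.

I am therefore confident that step 4 needs no special filtering. I would use an ordinary low-count filter, such as at least ten counts in at least five samples, keep all 46 panel loci regardless, and go ahead as outlined.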